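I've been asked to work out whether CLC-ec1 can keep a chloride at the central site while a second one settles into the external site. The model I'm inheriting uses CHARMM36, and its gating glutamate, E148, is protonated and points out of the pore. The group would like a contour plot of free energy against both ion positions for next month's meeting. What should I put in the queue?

Ordinarily I'd bias the two ions and let the protein look after itself, but that would bury the map's dependence on F357. Its backbone does the coordinating, yet its side chain controls the very feature I'm after. The doubly occupied well exists with χ1 fixed around −160° and is missing around −70° or in short unrestrained windows.

So I need a plot for each restrained rotamer, captioned accordingly. I'll use a 0.5 Å grid, 20 kcal/mol/Å² ion springs and 500 ps per window, dropping the opening 50 ps.

I can't just present whichever plot has the well, since my restraint could be holding up a state the protein rarely adopts. I need each rotamer's cost, and that changes with ion loading. I'll therefore scan χ1 at every occupancy in 10° steps at 20 kcal/mol/rad², once from each rotamer. Whether that is the best consistency test is untested, but it will expose disagreement between my calculations.

For the verdict, I'll try sampling torsion and ions jointly until both starts agree, integrate over χ1, and present whatever surface results.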